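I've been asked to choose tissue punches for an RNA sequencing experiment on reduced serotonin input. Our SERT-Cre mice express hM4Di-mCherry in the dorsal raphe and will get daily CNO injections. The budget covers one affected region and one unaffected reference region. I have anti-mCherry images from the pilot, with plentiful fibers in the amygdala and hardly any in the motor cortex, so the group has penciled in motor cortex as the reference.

I should choose the reference using unfused mCherry brains, with matched injections, cell-body labeling and staining. Our pilot images locate the receptor, and even amplified staining can miss axons carrying little of it. Injected CNO acts on raphe cell bodies, so those axons could still release less serotonin. Using their target as my baseline could subtract away real expression changes.

I don't know whether this happens in raphe axons, so I'll compare the maps. If unfused mCherry reaches motor cortex, I'll look elsewhere. Before calling any candidate unaffected, I'll measure its serotonin release with and without CNO.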